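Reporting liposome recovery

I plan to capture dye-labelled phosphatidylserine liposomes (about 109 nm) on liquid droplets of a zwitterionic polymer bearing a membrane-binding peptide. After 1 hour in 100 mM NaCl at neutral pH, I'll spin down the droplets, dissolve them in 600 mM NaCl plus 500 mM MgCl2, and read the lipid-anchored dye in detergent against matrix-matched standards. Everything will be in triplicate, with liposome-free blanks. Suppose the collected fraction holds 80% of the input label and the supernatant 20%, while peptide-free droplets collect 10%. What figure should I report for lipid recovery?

The label balance closes, with 80% collected and 20% in the supernatant, leaving no sign of appreciable loss to tube walls. Detergent removes self-quenching and differences in membrane environment, while matched standards and blanks cover the salt and polymer. If the recovery figure were nevertheless wrong, the fault would have to lie in a step that conserves fluorescence while separating it from the lipid.

One such step is transfer of dye from the liposomes into the droplets. The peptide-free control limits nonspecific uptake and trapped supernatant together to about 10%, but it cannot reveal dye extraction by the peptide itself. To matter, the peptide would have to pull a substantial share of the anchored label out of the bilayers within an hour while leaving the other lipids behind. That is unlikely for a typical lipid anchor in mild, detergent-free buffer. Binding of the membrane with its label is much more plausible.

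The controls would also miss rupture, shrinkage or aggregation. These are credible, since the release solution imposes a large osmotic shock and concentrated magnesium can aggregate or fuse phosphatidylserine membranes. However, the salt is added after the fractions have been separated, and damaged vesicles still contain the same lipid. Detergent then disperses that lipid for measurement. Aggregates escaping sampling or solubilisation would produce a shortfall in total label, and none appears. Such damage would matter for a claim about intact 109 nm vesicles, but it does not alter the amount of lipid collected.

The figure to report is 80% lipid recovery, measured by lipid-anchored dye, with the 10% peptide-free recovery stated alongside. The control should not be subtracted, because nonspecifically collected lipid is still recovered. The difference of 70 percentage points describes the improvement due to the peptide.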